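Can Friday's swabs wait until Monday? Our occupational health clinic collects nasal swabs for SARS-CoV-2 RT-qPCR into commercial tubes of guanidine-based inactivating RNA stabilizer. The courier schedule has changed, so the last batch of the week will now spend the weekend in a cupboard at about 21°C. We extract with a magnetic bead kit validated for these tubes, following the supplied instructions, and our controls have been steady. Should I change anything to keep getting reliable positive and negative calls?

You can keep your routine. A weekend wait becomes a problem when a swab sits in liquid that leaves nasal RNases active, such as plain water or Hanks-based medium. RNA can then be lost before extraction begins, and the tube may still be infectious when someone opens it. For collection in water, the remedy is to have proteinase K in the tube before the swab goes in, because enzyme added on Monday cannot restore RNA destroyed on Saturday.

Your swabs, however, go straight into a guanidine stabilizer. It denatures RNases from the moment of collection, so there is no unprotected interval for a protease to cover.

Check that three days at 21°C falls within the manufacturer's storage limits, as it usually does. Make sure each swab is submerged and each cap is tight, then extract on Monday with your normal controls and precautions. If the kit has a proteinase K step, leave it where the instructions put it. Keep purifying the RNA, since guanidine inhibits RT-qPCR, and keep bleach away from the waste.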